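Virus-like particle assays are meant to show whether inhibition by a defective genome carries into fresh cells. Give those cells extra replication proteins and the reporter brightens, but the inhibition can disappear, probably because there is now plenty for both competitors.

Yeast geneticists, meanwhile, judge splicing by growth that requires a spliced reporter. Cells need so little product that an efficient reporter lets both mutant and normal strains grow. A weak one separates them. In both assays, generous conditions conceal a real difference.

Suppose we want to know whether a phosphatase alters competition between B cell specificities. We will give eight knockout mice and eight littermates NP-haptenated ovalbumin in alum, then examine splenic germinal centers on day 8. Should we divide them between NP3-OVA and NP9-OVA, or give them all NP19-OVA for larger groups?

NP19 is our generous condition, and NP's share, like yeast growth, has a maximum. High avidity leaves OVA binders below about 2%, so a knockout that strengthens the winner has almost nothing left to win. We would wrongly report no effect.

Take the two lighter conjugates, because at about 17 or more NP per OVA a competition phenotype can vanish. Pilot each batch in wild-type mice to confirm that OVA leads with one and NP with the other, while both remain measurable. Stain for both, and compare each mouse's dominant-to-subdominant ratio across genotypes. If the phosphatase restrains dominance, its loss should widen the lead in both directions.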